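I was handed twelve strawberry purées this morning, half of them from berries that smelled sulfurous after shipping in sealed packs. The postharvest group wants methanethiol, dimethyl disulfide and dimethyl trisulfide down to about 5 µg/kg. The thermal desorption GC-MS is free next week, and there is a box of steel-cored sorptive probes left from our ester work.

A quick run could have me reporting "no methanethiol, plenty of trisulfide" when my sampler produced that pattern. Steel-cored probes can lose the thiol completely and may boost polysulfides, possibly through oxidation. Choosing a carbon coating wouldn't protect me.

I need a thin-film SPME device for area and one glass-jacketed PDMS bar for capacity. A second bar is unlikely to add anything. After conditioning them under nitrogen at 230 °C (one hour, or three between uses), I'll hang both over 3 g of purée plus internal standard in a sealed 20 mL vial. That sits unstirred for 150 minutes at 40 °C. Then they go into one tube for splitless desorption at 240 °C, through a cold Tenax TA trap and onto the wax column.

Labs don't all find the same thing, so my first vials will test both samplers with methanethiol alone at 10 µg/kg. Does it show up, and do the polysulfides climb? I'll calibrate each compound in strawberry, expecting the thiol to respond 70 to 100 times more weakly.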